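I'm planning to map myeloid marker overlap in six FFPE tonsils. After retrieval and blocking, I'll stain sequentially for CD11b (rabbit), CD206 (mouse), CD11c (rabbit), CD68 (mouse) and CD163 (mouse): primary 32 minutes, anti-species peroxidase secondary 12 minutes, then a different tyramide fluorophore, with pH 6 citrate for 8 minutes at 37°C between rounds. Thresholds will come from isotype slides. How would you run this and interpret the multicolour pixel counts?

I start with what remains on the section after each round. Tyramide is covalently deposited, so it stays, but reusing a host species depends on removing the previous antibodies. Citrate at pH 6 does that through heat, usually at about 95 to 100°C. Eight minutes at 37°C is essentially a warm wash, and I'd expect most bound antibody to survive.

Following the sequence, the anti-rabbit secondary in the CD11c round will find the remaining CD11b primary. The anti-mouse secondary in the CD68 round will find CD206, and in the CD163 round it will find both CD206 and CD68. Earlier secondary may occupy some sites, but with short incubations and tyramide amplification I can't count on that for protection. The false signal could rival the real one, and it would fall on exactly the cells where co-expression looks plausible.

I also see no peroxidase inactivation between rounds. Enzyme surviving the warm wash can deposit the next fluorophore regardless of species, so even CD11b could appear in the CD206 channel. Isotype slides would reveal neither problem, because they lack the specifically bound antibody that carries over.

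So I wouldn't run this as written, since it would inflate double- and multiple-positive pixels and make the subsets look more alike than they are. I'd strip at 95 to 100°C for roughly 10 to 20 minutes, then validate each transition by completing one round, stripping, and applying the next secondary and tyramide without their primary. Each earlier antibody should leave the later channels blank. Single stains would check spectral bleed-through and epitope survival, and help set thresholds. Only then would I report overlap by tonsil and compartment, ideally on segmented cells, since interwoven processes can share pixels. In any data already collected this way, only the first CD11b channel is free of carryover.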